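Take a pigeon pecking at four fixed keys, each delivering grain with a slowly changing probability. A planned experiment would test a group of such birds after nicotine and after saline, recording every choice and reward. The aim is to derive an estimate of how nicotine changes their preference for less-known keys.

Assume each choice encourages repetition, fading by 1 − α per trial. Summing from zero gives H ← H + α(chosen − H), with chosen 1 or 0. Adding learned value μ and unfamiliarity U gives probabilities proportional to exp[β(μ + φU + ρH)], with fitted weights β, φ and ρ.

The conventional α = 1 discards older choices. In healthy humans on four drifting options, freeing α improves fit and moves tyrosine's exploration effect from near zero to borderline negative. The pigeons' estimate might move either way, so fit both.

If φ shifts disagree, choose free α provided it fits better and separates simulated φ, ρ and α shifts. Otherwise, report both.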